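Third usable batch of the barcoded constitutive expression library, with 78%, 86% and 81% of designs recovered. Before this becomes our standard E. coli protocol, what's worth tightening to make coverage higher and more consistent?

The first thing to tighten is the number of independent transformants per design, but compare the three dropout lists before changing anything. Recovery of 78 to 86% is a workable start. With independent random losses, under 1% of designs would be missing from all three batches, so a much larger shared set points to synthesis, sequence bias or toxicity.

- If different designs vanish each time, remove the bottleneck. Electroporate cleaned-up assemblies, count dilution plates, and require at least 50 to 100 transformants per design. Carry that coverage through every later transfer.
- If the missing designs are already rare before cloning, improve the input. Use a high-fidelity polymerase, stop before the plateau (often 10 to 14 cycles), and pool several reactions. This also limits chimeras that scramble barcode assignments. Check for internal cloning sites and extreme GC content, and reorder persistent absentees as a small top-up pool.
- If predicted strong expressers disappear, suspect burden, since constitutive constructs are under selection from the start. Keep recovery to an hour, grow on plates at 30 °C, and prepare DNA directly from the scraped colonies. If that fails, try a lower-copy vector. A weaker RBS eases protein burden but may not rescue near-consensus promoters, where transcription or the RNA itself may be toxic. Adopt a fix only when colony yield and design representation approach those of weak-promoter and promoterless controls cloned alongside. Until then, the survivors may understate the top of your expression range.
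- If recovery tracks read depth, the designs may be present but unseen. Downsample all batches to equal depth and apply identical filters. Sequence more if the recovery curve is still climbing, and check how many designs are lost to ambiguous barcodes.

On the next batch, sequence the amplified insert pool, the plasmid library and the final culture to locate the losses. Then write acceptance criteria into the protocol. Reasonable starting targets are 90% of designs recovered with at least three unambiguous barcodes each, and less than a tenfold abundance spread between the 10th and 90th percentiles.

Once a batch passes, freeze plasmid and single-use glycerol aliquots so experiments start from the same population. If the existing batches have complementary gaps, pooling them may already reach the coverage target, provided conflicting barcodes are discarded.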